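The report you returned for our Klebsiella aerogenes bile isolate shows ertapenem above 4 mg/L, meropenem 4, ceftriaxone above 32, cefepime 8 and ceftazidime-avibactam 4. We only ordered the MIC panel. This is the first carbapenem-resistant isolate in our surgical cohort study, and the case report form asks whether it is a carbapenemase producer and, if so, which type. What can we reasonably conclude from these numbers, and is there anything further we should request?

The isolate is carbapenem resistant, but these MICs cannot establish whether it produces a carbapenemase, so record "not yet determined". In K. aerogenes, the likeliest explanation is AmpC overproduction with porin loss. Ceftazidime-avibactam susceptibility leaves KPC and OXA-48-like enzymes possible. NDM, VIM and IMP are less likely but not excluded, because some producers test susceptible even though avibactam does not inhibit them.

Please ask us promptly, before the isolate is discarded, to:

1. Freeze it for your study.
2. Run PCR or an immunoassay for all five families, which gives the type. This should precede any ceftazidime-avibactam treatment.
3. Check carbapenemase activity with an mCIM or Carba NP, although abundant AmpC occasionally makes the mCIM falsely positive.

If both tests are negative, record a non-producer. If they disagree, request sequencing. Make sure the clinical and infection control teams know about the resistance now.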